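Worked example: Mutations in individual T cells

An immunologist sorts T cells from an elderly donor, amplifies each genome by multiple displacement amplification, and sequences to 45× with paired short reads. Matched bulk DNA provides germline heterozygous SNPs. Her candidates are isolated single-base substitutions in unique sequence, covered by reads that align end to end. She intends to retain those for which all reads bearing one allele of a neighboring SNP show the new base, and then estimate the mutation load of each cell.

Before requiring complete agreement, consider whether alignment could hide the variant. This happens with deletions, where reads crossing the junction can be mismapped or mis-clipped and scored as reference. A strict rule then discards about three in ten true events, which justifies excusing one discordant read.

These candidates, however, are substitutions in uniquely and fully aligned reads. There is no junction to misplace, and each read reports the base directly. A high-quality reference base on the candidate haplotype is real evidence against the mutation. Her strict rule is appropriate, and she can proceed as usual.

1. Collect reads or pairs covering both the candidate and a heterozygous SNP, applying ordinary base and mapping quality filters.

2. Require at least two mutant reads, all linked to the same SNP allele. Reject the candidate if any read with that allele carries the reference base. Polymerase errors and damage to one strand typically leave just such a mixture.

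3. Remove variants seen in bulk, together with sites where bulk coverage is too poor to exclude inheritance.

4. Set a support threshold for each cell, because an artifact covered by few reads can agree perfectly by chance. At each support count, divide the number of passing candidates by the number of positions with that many phaseable reads. Fit this rate as a constant, representing true mutations, plus a decaying error component. Choose the lowest threshold at which the estimated error share of retained calls is below 10%, and set aside cells that cannot be fitted.

5. Scale the constant rate to the genome to obtain the load. The raw count is too low because most positions lie too far from a heterozygous SNP to be tested.

As a routine control, she can pass pairs of neighboring germline heterozygous SNPs through the same rule to measure how many true variants it retains.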